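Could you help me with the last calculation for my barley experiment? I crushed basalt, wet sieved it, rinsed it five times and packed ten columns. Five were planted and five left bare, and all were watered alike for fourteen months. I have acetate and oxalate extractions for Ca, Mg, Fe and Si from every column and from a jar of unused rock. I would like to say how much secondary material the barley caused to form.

These yields come from both weathering products and primary rock that dissolves in the reagents. Fresh basalt is especially extractable even after rinsing, probably because of crushing damage, and leaching wears that reactivity away. Subtracting your jar would therefore understate formation and could give negative amounts.

Calculate each pool as blank-corrected molarity × extract volume × column dry mass / subsample dry mass. Show initial and final values as acetate-extractable and oxalate-extractable pools. Then take planted minus bare, with uncertainty from the replicates. That gives barley's relative effect on equally leached rock, while absolute secondary formation remains unresolved.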